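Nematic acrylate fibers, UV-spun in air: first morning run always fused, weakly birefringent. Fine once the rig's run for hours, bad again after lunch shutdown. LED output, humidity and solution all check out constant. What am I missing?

Temperature is my best bet. The LED and motor warm the collector and cabinet over hours, and both cool over lunch, even though the light output stays constant. A cold rig could hurt in three ways, likeliest first:

- A cold collector slows gelation, giving fibers time to merge and relax while oxygen inhibits the cure. Only crosslinking fixes fibers that are soft at room temperature, so preheating the collector can help even though they also flow more easily.
- Fibers land wetter in cool air. Retained solvent welds them and suppresses the nematic phase, so you cure in disorder. Warmer air, lower flow or a longer gap will help.
- A cold needle raises the solution's viscosity and gives thicker, slower-drying fibers. Holding the syringe at a set temperature fixes that.

With the high voltage off, measure air, collector and needle temperatures after a good run and a bad one. Use a contact probe, since IR thermometers misread shiny metal. Next morning, preheat only the collector to its good value and spin immediately. If that works, you have your fix. Hold it there with an infrared lamp kept clear of solvent vapor, and test whether about 50 °C does better. If preheating doesn't help, warm the air, then the syringe. Stay well below the uncured material's clearing point, or you'll lose birefringence again.

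If matching temperatures changes nothing, discard the solution that sat in the needle and line, which a check of the stock would miss. A nitrogen blanket is the fallback for more curing margin. Meanwhile, leave the drum and shielded LED running through lunch, with voltage and pump off.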